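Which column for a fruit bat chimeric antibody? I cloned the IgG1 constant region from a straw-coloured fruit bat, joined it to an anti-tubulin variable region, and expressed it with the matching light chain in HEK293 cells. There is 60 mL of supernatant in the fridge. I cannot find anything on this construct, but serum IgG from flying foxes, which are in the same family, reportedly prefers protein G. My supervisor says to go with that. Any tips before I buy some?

Check your Fc sequence before spending anything. That preference describes polyclonal serum, and it does not reliably predict even a flying fox monoclonal: recombinant black flying fox IgG1 comes off either protein A or protein G as working antibody. You have one subclass, so its binding site is what counts.

Line up your sequence with human IgG1 and mark the contacts for each resin where CH2 meets CH3. If most protein A contacts are retained, try protein A, despite the odd substitution. For your species this is only a prediction, so start with a few millilitres on ample resin.

Borrow the black flying fox conditions: a wash of 25 mM Tris, 25 mM NaCl, pH 7.4, then elution in 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise quickly and buffer-exchange into PBS.

Now compare the roughly 50 kDa heavy chain in the starting material, unbound fraction and eluate. An unbound 25 kDa band alone may just be spare light chain. Buy protein G if plenty of assembled antibody failed to stick. Otherwise, confirm tubulin binding and process the rest.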